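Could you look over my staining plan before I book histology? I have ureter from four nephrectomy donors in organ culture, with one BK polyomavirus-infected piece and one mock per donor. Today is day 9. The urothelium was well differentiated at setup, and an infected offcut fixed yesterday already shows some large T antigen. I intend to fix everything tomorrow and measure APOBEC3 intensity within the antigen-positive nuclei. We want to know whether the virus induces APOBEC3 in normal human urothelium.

Fixing tomorrow would probably tell you that there is no induction, even in tissue that would later respond. Your offcut shows only that infection has begun. As late as day 14, large T antigen and VP1 can be widespread with next to no APOBEC3, which becomes evident when damaged cells are expelled from the surface. Your nuclear mask would also exclude most of the responding cells.

1. Keep all pairs in culture until about day 21, then fix each with its mock. This change matters most. You want active extrusion within otherwise intact epithelium, and infected cells will still be plentiful. Add a day 14 comparison only if you have tissue to spare.

2. Establish the stage before judging APOBEC3. Look for nuclear inclusions, dissolving nuclei and VP1-positive cells leaving the apical surface.

3. Section at several depths, because one level can miss a focal response. Co-label APOBEC3 with VP1 or large T antigen, and put a known positive control in the run.

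4. Replace your single mask with three classes: infected cells, their antigen-negative neighbours and distant cells. Compare each with that donor's mock. Expect the neighbours to account for most of the positive cells.

5. Stain with both an APOBEC3A/B/G antibody and one specific for APOBEC3A. Signal confined to the first points towards APOBEC3B without proving it.

6. Let the sections guide future donors. Viral protein with neither extrusion nor APOBEC3 probably means you should wait longer, as long as the mocks remain healthy. A largely destroyed lining means you should fix sooner. Trust a negative only when late foci are present and the positive control works.

Day 21 is a workable starting point with limited, qualitative support, and donor, dose or strain may shift it. When you write up, remember that staining cannot establish mutagenesis or prove that the neighbours are uninfected.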